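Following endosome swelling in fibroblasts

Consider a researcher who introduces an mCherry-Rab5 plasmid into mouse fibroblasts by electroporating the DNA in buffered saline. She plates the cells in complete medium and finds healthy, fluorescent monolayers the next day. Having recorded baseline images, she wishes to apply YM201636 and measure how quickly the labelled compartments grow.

The customary way to dose is a single change into drug medium. Its weakness emerges after reagent-based transfection, when carryover can precipitate YM201636 and reduce the amount in solution. Such cultures should first be washed at least three times with complete medium.

These fibroblasts, however, took up DNA through an electrical pulse and never encountered a transfection reagent. The customary method is therefore appropriate. She should replace the medium once with warm inhibitor medium, give a parallel dish matching vehicle, and measure compartment diameters from the moment of addition.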